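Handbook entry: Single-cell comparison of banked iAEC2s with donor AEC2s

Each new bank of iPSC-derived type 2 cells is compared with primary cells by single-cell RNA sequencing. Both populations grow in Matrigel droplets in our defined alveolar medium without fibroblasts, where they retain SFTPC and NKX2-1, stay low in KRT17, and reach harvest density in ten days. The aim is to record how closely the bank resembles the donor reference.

Use identical conditions. Separate treatment is needed when primary cells depend on MRC5 feeders, which lower SFTPC and induce a KRT17-positive transitional subset in iAEC2s. Here both populations keep their identity without feeders and grow at the same pace.

1. Plate both on the same day, since they will reach confluence together.
2. Use one medium batch and feeding schedule, to limit handling differences.
3. Capture live cells from both on day ten, to limit batch effects.
4. Compare expression directly, because feeders and duration do not differ.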